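A water microbiologist naturally assumes that a brown well in a Legionella test contains Legionella. Other bacteria can give the same colour, however, so a tank may yield true positives while an outlet on the same plumbing yields false ones. Specificity depends on what else lives at the spot sampled.

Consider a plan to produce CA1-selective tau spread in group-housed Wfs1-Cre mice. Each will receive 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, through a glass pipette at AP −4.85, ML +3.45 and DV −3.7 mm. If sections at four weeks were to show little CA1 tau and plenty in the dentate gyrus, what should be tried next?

This design also equates one signal with one identity, although a short move can bring different responders within reach. Wfs1 corresponds to the brown colour, and the injection site to the outlet. The additional responders may be Wfs1-positive stellate cells projecting to the dentate, an explanation that remains unproven. An investigator who overlooked location might blame leaky Cre and abandon a sound mouse line.

The thing to change is depth. It is a particular fact of this system that Wfs1-Cre favours the dentate at DV −3.7 mm and gives CA1-selective spread at −3.3. Pilot both with a Cre-dependent reporter, co-staining for Wfs1 and reelin. The shallower injection should label axons in CA1 stratum lacunosum and largely spare the dentate molecular layer. If it does, repeat the tau injections there, with volume and titre unchanged.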